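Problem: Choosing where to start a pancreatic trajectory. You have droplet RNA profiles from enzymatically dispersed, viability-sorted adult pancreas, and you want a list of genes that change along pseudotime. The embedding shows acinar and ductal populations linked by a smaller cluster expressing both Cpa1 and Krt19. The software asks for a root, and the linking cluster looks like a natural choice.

Such bridges can arise when adjoining acinar and duct cells stay joined through digestion and sorting. Estimated doublet rates then reach as much as 30% or so, far beyond loading predictions, and pseudotime may merely order mixtures.

Before rooting, recluster each sample and average the acinar and ductal mean normalized profiles. Does the bridge match this blend better than either parent, correlating at 0.99 or higher? Does it also have more UMIs and genes than both, no private markers, and concentrated DoubletFinder calls? If all hold, drop it and reassess whether any trajectory remains.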